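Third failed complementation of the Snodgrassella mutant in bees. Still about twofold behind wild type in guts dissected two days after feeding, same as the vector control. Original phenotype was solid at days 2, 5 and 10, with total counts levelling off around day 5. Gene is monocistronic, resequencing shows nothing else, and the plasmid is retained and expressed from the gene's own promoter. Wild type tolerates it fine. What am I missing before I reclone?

My best bet is that the disadvantage comes from how the mutant was built, which supplying the gene can't fix. If it carries a resistance cassette or fluorescent marker that the wild type lacks, that could cost you twofold. Even in a monocistronic gene, an insertion or deletion can also disturb a neighbor's promoter or remove a small RNA, and resequencing would look clean.

Day 2 may also be too early, since the population is still growing. With Pseudomonas in leaves, plasmid rescue can lag behind the defect until well into the plateau. That may not hold in bee guts, but you can check with the strains you have.

The next possibility is that the plasmid gives the wrong amount or timing of expression. A native promoter on a multicopy plasmid can escape normal regulation, although the healthy wild type argues against simple toxicity. A single chromosomal copy would address that. Finally, if your evidence for expression is RNA, you may not be making functional protein. Compare the annotated start with homologs, check that the insert covers the whole coding sequence, and remove any tag.

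Before recloning, run RT-qPCR on both flanking genes in the mutant and wild type. Then compete your usual wild type against one carrying the mutant's marker at a neutral site. Altered neighbors call for a less disruptive allele, ideally a markerless premature stop, while a marker cost calls for matched markers. In the same run, sample the complemented mutant and vector control on days 5 and 10, and judge rescue by whether the complemented strain does better at day 10. If both tests are clean and rescue is still absent, put the gene and its promoter at a neutral chromosomal site. Should that also fail, make the stop allele anyway. If it competes normally, loss of the protein wasn't the cause. If it keeps the defect, repairing it at the native locus gives you good evidence without a plasmid.

For the next bee run, make sure both competitors carry the same backbone, or neither does, and normalize to the plated inoculum. Use about 15 to 20 bees per group per harvest across at least three cups, since cage effects can easily hide partial rescue of a twofold defect.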